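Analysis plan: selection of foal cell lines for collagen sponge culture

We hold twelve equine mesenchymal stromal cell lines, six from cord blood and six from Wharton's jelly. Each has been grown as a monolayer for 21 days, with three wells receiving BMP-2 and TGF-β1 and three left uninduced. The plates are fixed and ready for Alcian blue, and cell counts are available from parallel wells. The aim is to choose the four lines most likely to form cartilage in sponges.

The primary outcome will be extracellular staining. Lines that make little cartilage can turn as blue as good ones by holding dye inside their cells. Total absorbance conceals this, even after division by cell count.

After staining at pH 1, and before any extraction, coded wells will be photographed at 10× and 20× in brightfield and phase contrast. Fields will be classed as unstained, intracellular, extracellular or mixed. Blue counts as matrix only where it extends between and beyond cell outlines. Dense clumps remain unresolved unless their edges show matrix.

A line passes if its extracellular staining reproducibly exceeds that of its controls. Intracellular colour alone fails, whatever its strength. Passing lines will be ordered by the fraction of induced fields containing matrix minus the control fraction. Differences within replicate scatter are ties, settled in favour of cord blood.

Because this score is unvalidated, one rejected line will accompany the selected lines into sponges. At 28 days we will assess safranin O, collagen types II and I, and mineralisation.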